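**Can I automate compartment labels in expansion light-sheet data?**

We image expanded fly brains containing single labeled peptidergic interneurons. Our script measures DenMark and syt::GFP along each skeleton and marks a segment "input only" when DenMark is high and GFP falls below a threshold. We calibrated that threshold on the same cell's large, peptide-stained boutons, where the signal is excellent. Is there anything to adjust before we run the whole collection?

**Best answer:** Change that class to "input, synaptic output unresolved". Your calibration boutons are rich in dense-core vesicles, which syt::GFP can preferentially follow in peptidergic cells. A twig that releases classical transmitter from small clear vesicles may carry almost none of the reporter, and better resolution cannot recover label that is absent.

Prepare matching single-cell samples with nsyb::GFP, DenMark and peptide staining, then compare corresponding regions. Have the script call DenMark plus nsyb::GFP puncta without peptide "candidate input and synaptic output", whatever the syt::GFP value. Where all the markers coincide, add peptide release. Reserve "input" for DenMark-positive regions that lack both vesicle reporters and peptide. Exclude weak, continuous signal along primary neurites, which probably reflects transport.

Check the disputed regions in unexpanded tissue by serial-section immunogold electron microscopy. Look for clustered clear vesicles or a dense bar opposite a postsynaptic thickening, without insisting on T-bars. The reporter bias is inferred from a single cell class, so test it in your own cells before relabeling the collection as mixed.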